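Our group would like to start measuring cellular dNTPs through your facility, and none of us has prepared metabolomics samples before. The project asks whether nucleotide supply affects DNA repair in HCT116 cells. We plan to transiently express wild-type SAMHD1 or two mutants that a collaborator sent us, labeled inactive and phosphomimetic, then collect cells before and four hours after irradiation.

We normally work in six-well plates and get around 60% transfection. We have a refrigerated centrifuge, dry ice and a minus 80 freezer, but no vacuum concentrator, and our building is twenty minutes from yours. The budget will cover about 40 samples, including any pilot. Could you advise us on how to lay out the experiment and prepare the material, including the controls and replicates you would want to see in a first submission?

I'd spend eight samples on a pilot and 32 on the main experiment: empty vector, wild type and both mutants, with and without irradiation, in four independent transfections. If possible, replace the pre-irradiation harvest with a sham collected alongside the four-hour samples, so growth time matches.

For the pilot, submit duplicates of empty vector, wild type and the inactive mutant, plus one untransfected sample and a cell-free extraction blank. This checks signal and whether the inactive control matches empty vector. At 60% transfection, even complete depletion would leave about 40% of the baseline signal, so a weak effect may call for selection or inducible lines.

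First, sequence both mutants. An active-site change such as H206A/D207A is the safest negative. Allosteric mutants such as D137A and interface mutants keep their catalytic site, and can lower dNTPs when overexpressed even if they are inactive when purified. This may not hold in every system, so check yours in the pilot, and switch to an active-site mutant if it lowers the pools. The phosphomimetic is probably T592E or T592D, which may lower dNTPs much like wild type, so don't count on it as a second negative.

Aim for two million cells per sample, pooling two or three wells, at 60 to 70% confluence about 48 hours after transfection. Use your repair assay's radiation dose. Keep parallel wells for counts, a SAMHD1 blot and cell-cycle analysis, because cell-cycle shifts alone change dNTPs. Include every condition on each harvest day, in varied order.

Working one plate at a time on ice, aspirate, rinse for a few seconds with cold saline, and drain completely. Immediately add 80% LC-MS-grade methanol chilled on dry ice, using 1 mL total per sample. Arrange labeled internal standards with us beforehand so they go into this solvent. Scrape, transfer, vortex and hold at minus 80°C for 30 minutes. Spin at 16,000 g for ten minutes at 4°C, then transfer equal supernatant volumes to screw-cap tubes. Practice on spare plates, since slow handling degrades triphosphates.

You don't need a concentrator. Store the liquid extracts at minus 80°C and bring them on dry ice, ideally within a week, for us to process and run together. Use methanol-resistant labels, and include a sheet listing condition, replicate, harvest time, cell count and extract volume.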